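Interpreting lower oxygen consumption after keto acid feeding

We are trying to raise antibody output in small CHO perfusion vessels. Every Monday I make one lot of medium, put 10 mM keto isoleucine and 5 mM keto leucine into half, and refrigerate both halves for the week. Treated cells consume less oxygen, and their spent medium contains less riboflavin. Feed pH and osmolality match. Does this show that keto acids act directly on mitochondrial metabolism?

A spent-medium reading reflects what was supplied, what broke down, and what the cells took. Your supplies may already differ, because keto isoleucine can deplete riboflavin without any cells present, possibly by around two thirds at 10 mM. Keto leucine reportedly promotes its breakdown too. Since respiration needs riboflavin-derived cofactors, your oxygen result has a competing explanation.

Next Monday, quantify riboflavin itself in both completed feeds, using standard addition or a labeled standard. Breakdown products may be undetectable, and thiamine is no proxy, since it forms adducts without appreciably falling. Repeat through the week, including cell-free samples under feed and vessel conditions.

If the gap exceeds assay scatter, try feeding the keto acids separately and excluding light, or replace the missing vitamin. These fixes are unproven, so assay again. Then compare oxygen consumption with riboflavin matched. For uptake, multiply each vessel's own inlet-minus-outlet difference by its perfusion rate, subtract the chemical loss rate, and divide by viable density.

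That loss estimate is rough, and an effect on cells has not been established. The matched run will test whether it matters for yours.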